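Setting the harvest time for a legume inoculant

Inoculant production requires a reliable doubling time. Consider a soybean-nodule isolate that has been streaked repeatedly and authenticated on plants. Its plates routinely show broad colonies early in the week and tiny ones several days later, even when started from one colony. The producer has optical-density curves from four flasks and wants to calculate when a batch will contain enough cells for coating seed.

The usual first move is to fit log optical density against time. That slope may belong largely to a fast-growing companion that cannot nodulate. Two bacteria can remain associated through streaking and plant passage, so the recurring colony types must be resolved first.

Disperse one colony in buffered sodium deoxycholate by vortexing at maximum speed for five minutes. The procedure has limited supporting evidence and no standard concentration. Compare dilute solutions with detergent-free buffer, selecting one that kills neither type. Incubate dilution plates for at least a week, then establish several lines of each type. Confirm that they breed true, compare replicate BOX-PCR fingerprints, and identify them by 16S and housekeeping genes. Test each separately on soybean, including uninoculated plants.

If the lines prove distinct, collect new curves for the nodulating strain, calibrated against viable counts. The exponential-phase slope of ln(optical density) is μ, the doubling time is ln(2)/μ, and the exponential growth time required is ln(target count/starting count)/μ. The original curves can represent one strain only if the types match genetically.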